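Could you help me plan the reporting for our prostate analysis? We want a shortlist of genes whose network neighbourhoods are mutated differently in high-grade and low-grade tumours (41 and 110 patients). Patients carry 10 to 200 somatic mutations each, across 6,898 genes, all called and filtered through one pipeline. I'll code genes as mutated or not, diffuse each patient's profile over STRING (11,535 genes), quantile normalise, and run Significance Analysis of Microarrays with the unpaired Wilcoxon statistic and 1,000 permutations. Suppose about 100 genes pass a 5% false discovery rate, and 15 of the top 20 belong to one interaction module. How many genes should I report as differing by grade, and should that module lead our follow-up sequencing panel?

Report none as established yet, and don't let that module lead the panel on this evidence.

With only 10 to 200 mutations across 11,535 genes, most scores are faint diffusion residues. Quantile normalisation and Wilcoxon ranking can make tiny, consistent shifts highly significant, including shifts caused by different mutation burdens between grades. Neighbours share those residues, so 15 module hits may represent one artefact. Ordinary label permutations won't remove burden confounding.

Check effect sizes before normalisation and count patients with actual mutations in or beside the module. Then permute grades within burden strata and rerun with randomised mutations, preserving patient totals. If the module survives, report it as one candidate finding.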